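Swimming bacteria held in cell-sized microfluidic traps switch between vigorous and weak motion, with roughly a threefold difference in signal. Scoring each whole recording gives a two-peaked histogram, but the peaks need not be two kinds of cell. Some cells stay slow throughout, but a capable swimmer filmed mostly during a quiet spell also gets counted as slow, and replication will not expose the error. Your best bet is to read the low peak as low motion during the recording, and follow individual cells over time before calling them slow swimmers.

Trap walls may hinder flagellar bundling, but cells could instead be sticking, shifting position or pausing their motors. The advice holds either way.

Film by phase contrast at 50 frames per second for 3–5 minutes, and extract each trap's mean intensity. Slide a 5-second window along the occupied stretch only, excluding entry and exit, and compute M(t) = SD(window)/SD(empty trap), where SD is the standard deviation. M measures confined motion and is not a swimming speed.

Calibrate under the same flow, using dead cells and your own strain with its motors stopped by 20 μM CCCP. Expect whole-recording scores around 2 for stopped or dead cells, 4 for the low peak and 12 for the high peak. These controls overlap the low peak, so do not discard cells by a nonmotile cutoff first.

Anyone reporting a slow subpopulation should plot M(t) for cells in the low peak. If many reach the high level, that peak overcounts persistently slow cells; if they stay low even in longer recordings, keep whole-recording scores and compare those cells with your stopped controls.

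When cells switch, try the following classification first, although it is not established as more accurate. Pool windowed values, weighting cells equally, fit two Gaussians, and set a threshold where their weighted densities cross. Compute q, each cell's fraction of windows below threshold. As starting cutoffs, call cells persistently slow above 0.9, persistently fast below 0.1, and switching otherwise. Vary the window, cutoffs and recording length, and treat a slow fraction that keeps falling with longer recordings as an upper bound. Estimate uncertainty by resampling cultures and cells, because overlapping windows are dependent.

The two peaks occur in E. coli MG1655 and Salmonella Typhimurium LT2 in SU8 hydrodynamic traps at 10–15 nL/min, the setting where switching occurs. Check before extending this to other species, other traps or free swimming. Whole-recording scores remain adequate for tracking motile strains' antibiotic responses and estimating kanamycin's minimum inhibitory concentration.

By default, inspect windowed traces before naming subpopulations, and report time spent slow separately from cells that stay slow, alongside the recording length.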